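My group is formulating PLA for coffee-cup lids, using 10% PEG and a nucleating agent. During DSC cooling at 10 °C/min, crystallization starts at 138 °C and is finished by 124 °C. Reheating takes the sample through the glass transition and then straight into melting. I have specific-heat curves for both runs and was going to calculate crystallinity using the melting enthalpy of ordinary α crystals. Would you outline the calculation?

Your choice of α is right for both runs. Extra care over crystal form is needed when a PEG blend crystallizes below about 100 °C, where α can be mistaken for α′, especially if reheating adds some α′ and a conversion exotherm. Your material finishes crystallizing above 120 °C, where PLA forms α with or without PEG, so proceed normally.

Use the liquid heat capacity of the blend as your baseline, and accumulate the excess area from the melt to each temperature. Divide by the PLA mass fraction, allowing for both the PEG and the nucleating agent. This is H(T), in J/g.

Crystallinity is then H(T)/(45.7 + 0.74T − 0.0011T²), with T in °C. As a spreadsheet check, the denominator should be about 121 J/g at 125 °C. Quote the greatest value reached during cooling, and apply the same expression throughout heating.

Make sure the two runs agree on H just above the glass transition, and revisit the baseline if they don't. Include the equation in your report, since other enthalpy calibrations yield higher percentages.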